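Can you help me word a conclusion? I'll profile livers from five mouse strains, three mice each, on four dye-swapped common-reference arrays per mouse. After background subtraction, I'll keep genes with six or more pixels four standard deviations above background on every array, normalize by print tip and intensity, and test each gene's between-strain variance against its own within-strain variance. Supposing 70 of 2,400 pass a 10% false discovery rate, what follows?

A common reference puts all fifteen mice on one scale, while dye swaps and normalization remove the main labelling and printing biases. Averaging each mouse's four arrays and comparing strains against the variation among mice gives a test with 4 and 10 degrees of freedom. Could genes that simply fluctuate between animals masquerade as strain differences? Your test already allows for that, because a noisy gene has a larger denominator and needs a larger strain difference to pass.

You can therefore write: "Of 2,400 genes reliably detected in liver on every array, 70 (2.9%) differed in expression among the five strains, relative to variation among mice within strains, at a 10% false discovery rate."

You would expect up to about seven of those calls to be false on average, leaving roughly 63 real differences. With three mice per strain, smaller effects will be missed, so the remaining genes have not been shown to be identical. Report the strain means and fold changes alongside the list to show which strains differ.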